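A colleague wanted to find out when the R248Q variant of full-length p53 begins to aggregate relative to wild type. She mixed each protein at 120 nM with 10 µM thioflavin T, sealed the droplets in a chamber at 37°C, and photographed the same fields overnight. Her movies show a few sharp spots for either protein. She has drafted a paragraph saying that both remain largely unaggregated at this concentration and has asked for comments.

Repeat the movies with 1 µM thioflavin T before drawing that conclusion. Present during growth, 10 µM can inhibit dilute p53 aggregation, so sharp spots may still be misleadingly few. At 1 µM, individual aggregates remain visible without significant disturbance.

No safe ceiling or correction factor is established, so also grow samples in 0, 0.5, 1, 5 and 10 µM dye. Equalize the dye at the endpoint, then compare spot number, area and brightness. Use the least dye that allows live detection and agrees with the sample grown unstained.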